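"This mutant barely grows before committing to division, so it must be rushing." That verdict on a yeast cell can be quite wrong. Volume gained reflects growth rate as well as time, and a slow grower can keep a normal schedule while adding little. You have to time cells born at the same size.

The general trouble is that two groups can differ on a measure through an ingredient you weren't asking about.

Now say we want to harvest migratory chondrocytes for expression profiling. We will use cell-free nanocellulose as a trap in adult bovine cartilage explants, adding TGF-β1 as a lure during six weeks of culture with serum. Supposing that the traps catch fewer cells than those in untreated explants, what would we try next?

It's tempting to go with whichever condition yields most. But yield, like volume gain, has more than one ingredient. Active migration is what we care about, as timing was in yeast, and the rate at which cells come loose corresponds to growth rate. They appear to come loose mainly where the articular surface erodes, which TGF-β1 can hinder. Drop the factor or culture for longer, and we might profile the products of tissue breakdown while calling them recruits.

Evidence from different laboratories is inconsistent, so first we look. Reserve explants from each condition for vertical sections, along with freshly fixed ones. In every section, count trapped cells and rate erosion blind, from 0 for intact to 3 for complete surface loss. If the richer catches come with worse surfaces, treat those cells as possibly released. Prefer a condition that raises the catch without raising erosion.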